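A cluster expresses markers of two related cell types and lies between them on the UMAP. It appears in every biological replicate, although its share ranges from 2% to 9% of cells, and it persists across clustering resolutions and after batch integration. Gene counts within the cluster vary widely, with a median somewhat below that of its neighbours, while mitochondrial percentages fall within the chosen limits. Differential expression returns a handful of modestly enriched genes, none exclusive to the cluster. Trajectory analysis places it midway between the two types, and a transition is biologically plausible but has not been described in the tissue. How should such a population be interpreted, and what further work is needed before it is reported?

Treat it as a probable technical mixture until shown otherwise. Mixed markers with no exclusive genes are what doublets or contaminated droplets produce. Such artefacts recur across replicates and survive integration, and both UMAP and trajectory analysis will place them between their parents.

Given the low, variable gene counts, my first suspect is low-content cells, fragments or empty droplets called as cells, which carry a large share of ambient RNA and can pass a mitochondrial filter. Doublets come next, although they usually have higher counts. The remaining possibilities are an arbitrary slice through a continuum or a true transition, and the cluster may contain more than one of these.

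Start by plotting the two parental marker scores against each other for individual cells, coloured by UMI count. Mixing mainly in shallow cells suggests background, especially if markers of unrelated lineages appear too. If cell calls exceed expected recovery and these barcodes form a separate low peak in a log UMI histogram, filter at each library's trough first, since they can inflate SoupX's contamination estimate. Run SoupX or CellBender per library, check whether the cluster's share tracks contamination, and look for low intronic fractions, which indicate cytoplasmic debris. Mixing in the deepest cells suggests doublets, so run scDblFinder per library and compare the cluster with simulated parental doublets downsampled to matching depth. Then recluster and test the enriched genes against each parent separately, using pseudobulk counts paired by replicate. Genes reproducibly higher than in both parents are the best evidence, as simple mixing cannot explain them, provided they are not just dissociation genes such as Fos and Jun.

If the population survives, confirm co-expression within single cells in intact tissue using RNAscope or HCR, with a marker for each parent, an enriched gene and a membrane stain, in at least three biological replicates. That would establish an intermediate state. Claiming a transition needs lineage tracing, or following sorted cells over time.

Without that validation, report it as an unresolved cluster with mixed markers, and show that the main conclusions hold with and without it.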